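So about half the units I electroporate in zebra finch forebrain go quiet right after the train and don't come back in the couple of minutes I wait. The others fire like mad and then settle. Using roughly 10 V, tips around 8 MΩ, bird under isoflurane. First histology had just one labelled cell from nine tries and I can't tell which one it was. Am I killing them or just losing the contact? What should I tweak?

You're probably killing a good share, given one label from nine, though silence alone doesn't prove it. Even the burst-and-settle cells may die later.

Check resistance before and after the train. A fall to baseline suggests lost contact, while silence with resistance still raised suggests a stunned or damaged cell. Wait five minutes, then try evoking spikes with a few nA.

Next time, compare -5, -7 and -10 V, using 0.5 ms pulses at 50 Hz for 0.5 s. Stop advancing at a 20 to 30% resistance rise, release any pressure, and withdraw slowly. If the brain pulsates, cover it with agarose.

Space attempts 300 µm apart in an asymmetric pattern so you can match labels to recordings. If yield stays low, add Alexa 594 hydrazide and perfuse within an hour. Beaded cells indicate damage, and absent ones suggest failed delivery.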